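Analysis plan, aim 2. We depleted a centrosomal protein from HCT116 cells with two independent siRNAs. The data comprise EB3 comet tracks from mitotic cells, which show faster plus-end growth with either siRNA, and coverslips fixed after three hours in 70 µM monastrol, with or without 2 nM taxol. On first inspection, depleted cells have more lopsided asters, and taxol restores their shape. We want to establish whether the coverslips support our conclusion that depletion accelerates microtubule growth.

We will interpret the asters in the usual way, as supporting evidence of faster growth. That reading is unsafe when aster shape is the only guide to direction, because losing an assembly promoter can also give asymmetry that taxol rescues. Here, plus-end speed has been measured directly in mitotic cells under the same depletions, so this aim needs no further assay.

An analyst blinded to treatment will classify each monoaster using a criterion fixed in advance. For each condition and independent experiment, we will divide the number of asymmetric monoasters by the total scored. We will then subtract the matched control fraction from the fraction for each siRNA, separately with and without taxol. Rescue will mean that this excess shrinks in taxol. Because experience with the assay differs between laboratories, we will check that the pattern recurs across our own repeats.

If it does, we will report that depletion accelerates plus-end growth, presenting the comet speeds first and the rescued asymmetry as corroboration.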